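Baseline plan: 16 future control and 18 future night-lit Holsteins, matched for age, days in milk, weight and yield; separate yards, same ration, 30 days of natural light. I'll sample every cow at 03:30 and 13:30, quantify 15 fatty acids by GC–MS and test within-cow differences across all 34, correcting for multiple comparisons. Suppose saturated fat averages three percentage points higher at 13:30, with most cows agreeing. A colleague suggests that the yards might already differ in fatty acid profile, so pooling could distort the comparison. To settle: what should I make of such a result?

I start with one cow, assuming these are milk samples taken at her regular milkings. She lives in the same yard at 03:30 as at 13:30, so whatever that yard does to her usual fatty acid profile is present in both samples. When I subtract one from the other, it cancels. Even a five-point difference between yards would not create a within-cow change.

The yard could matter if it altered her daily pattern, perhaps because feed arrived later there. For one yard to produce the whole three-point average, though, its cows would need to shift by about six points while the others stayed flat. With the same ration and light, matched animals and most of the 34 agreeing, I find that unlikely. Plotting the differences by yard would show it readily.

Next I follow her through the day. The milk collected at 13:30 has accumulated since the early milking, while the 03:30 milk reflects the longer stretch through evening and night. Her eating, rumination and rest differ between those periods, changing the balance between acetate for making saturated fat in the udder and preformed fatty acids from feed or body stores. Milk already secreted won't be remade because she is briefly walked or handled. Feeding and milking interval could therefore help explain the difference, but they are part of her ordinary day. They only limit whether I can attribute it to an internal clock.

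Provided it passes the planned correction, I would take the result as a real baseline time-of-day difference, with saturated fat about three percentage points higher at 13:30 under this routine. Pooling the within-cow differences is sound, and a standing difference between yards does not undermine it. I would keep sampling, feeding and milking times unchanged when night lighting begins, and compare each group's change from its own baseline.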